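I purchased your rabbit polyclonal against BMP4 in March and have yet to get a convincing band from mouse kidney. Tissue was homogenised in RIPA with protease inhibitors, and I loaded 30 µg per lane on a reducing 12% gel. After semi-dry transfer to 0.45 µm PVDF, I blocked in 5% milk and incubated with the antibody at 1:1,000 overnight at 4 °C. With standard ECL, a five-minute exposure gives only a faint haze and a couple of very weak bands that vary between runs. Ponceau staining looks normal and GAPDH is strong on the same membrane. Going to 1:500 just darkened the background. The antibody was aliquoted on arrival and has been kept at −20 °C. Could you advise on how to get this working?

My best bet is that there is too little BMP4 in your lysate for standard ECL to detect. It is a secreted protein and scarce in adult kidney, so strong GAPDH says little about whether you would see it.

The quickest test is to run 10 and 50 ng of recombinant BMP4 beside your samples. Check the immunogen on the datasheet first, because an antibody against the prodomain will miss mature recombinant protein, in which case use lysate from BMP4-transfected cells. Expect the precursor at about 45 to 55 kDa and the reduced mature form at about 18 to 24 kDa, or nearer 13 kDa if made in E. coli.

On the same blot, I would make these changes:

1. Increase sensitivity. Keep the primary at 1:1,000, use fresh anti-rabbit HRP secondary, and switch to a high-sensitivity substrate. Dilute the secondary as that substrate recommends, often 1:50,000 or more, to control background.
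2. Load more target. Use 60 to 80 µg of sonicated lysate and, if available, include embryonic or newborn kidney, where expression is higher.
3. Reduce the haze. Compare milk with 3% BSA as the antibody diluent on duplicate strips, and wash four times for ten minutes in TBST after each antibody.
4. Retain the mature form. Use 0.2 µm PVDF with 20% methanol and avoid long transfers, since small proteins can pass through.

If the control works but kidney stays blank, enrich BMP4 from about 1 mg of lysate on heparin agarose, using an NP-40 buffer without SDS or deoxycholate, and elute in sample buffer. Secreted proteins can also stay with the matrix and be lost when a lysate is cleared. This varies between proteins and preps and may not apply to BMP4, so check by heating the RIPA pellet in SDS sample buffer and running it beside the supernatant. Include a secondary-only strip before trusting bands near 50 or 25 kDa, where endogenous mouse IgG can cross-react.

If the appropriate control is also blank and your secondary works with another rabbit primary, the antibody is the likely problem, as your storage was fine. Please send us the lot number, order details and blot images so we can look into a replacement.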